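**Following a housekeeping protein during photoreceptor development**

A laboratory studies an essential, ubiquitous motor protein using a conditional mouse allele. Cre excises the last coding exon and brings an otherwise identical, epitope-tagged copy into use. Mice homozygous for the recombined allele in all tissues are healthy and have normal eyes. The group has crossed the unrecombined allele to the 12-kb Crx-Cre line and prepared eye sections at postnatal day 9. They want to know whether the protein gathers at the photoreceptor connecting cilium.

Recombination in a neighboring tissue distorts a phenotype when it deprives that tissue of something it needs. This is the hazard of using 12-kb Crx-Cre to inactivate an essential gene. The transgene also acts in the retinal pigment epithelium and parts of the brain, and the resulting animals may have disordered retinal layers and systemic disease. Such knockouts should be made with the 219-kb BAC-Crx-Cre.

In this example, excision leaves a working protein. Animals carrying only the tagged form are healthy, so tagging it in additional tissues should injure none of them. The existing cross is suitable, and the analysis can proceed in the standard way.

Stain the sections for the epitope together with a connecting cilium marker such as centrin. Process Cre-negative littermates in parallel to establish background, and acquire confocal stacks with identical settings. Then measure tag intensity along the axis from the inner segment through the cilium. Some label in the pigment epithelium is expected, and its position allows it to be excluded from the regions measured.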